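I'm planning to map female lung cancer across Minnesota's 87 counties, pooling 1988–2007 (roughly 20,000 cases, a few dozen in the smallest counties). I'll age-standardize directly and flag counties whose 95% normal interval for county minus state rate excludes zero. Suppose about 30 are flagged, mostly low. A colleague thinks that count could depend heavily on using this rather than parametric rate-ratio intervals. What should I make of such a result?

Your colleague's concern depends on how many cases the smallest counties have. Normal intervals for differences and parametric intervals for ratios test the same hypothesis, that the county rate equals the state rate. They diverge badly when counts are in the single digits or teens, or when a few heavily weighted cases dominate the standardized rate. Twenty years of pooling gives you about 230 cases per county on average and a few dozen at worst, concentrated in well-populated older age groups.

As a rough check, take a county with 40 expected cases. A normal interval using the observed variance flags it as low at about 29 cases or fewer, whereas an exact Poisson calculation requires about 27 or fewer. Your method is thus slightly quicker to flag small counties as low and slightly slower to flag them as high. Only borderline counties would switch, and the discrepancy shrinks as counts grow.

If all counties shared one rate, you would expect about four or five flags by chance, far short of 30. A majority of low flags is also unsurprising, because populous counties dominate the state rate, and many small counties can sit below it.

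I would read the result as real geographic variation in female lung cancer rates, with a few individual flags possibly due to chance. Ratio intervals might move the count by a few, but should give you essentially the same map.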